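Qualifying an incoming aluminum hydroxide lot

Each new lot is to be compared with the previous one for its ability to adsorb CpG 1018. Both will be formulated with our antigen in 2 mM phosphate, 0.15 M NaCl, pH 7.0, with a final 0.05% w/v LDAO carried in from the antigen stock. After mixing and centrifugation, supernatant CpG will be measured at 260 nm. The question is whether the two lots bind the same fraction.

1. Total the LDAO from all stocks. At 0.05%, it removes CpG 1018 from this buffer without any aluminum or visible precipitate. Two lots could therefore look alike partly because of a loss that neither causes.
2. Incubate and centrifuge replicate aluminum-free CpG tubes with and without the final LDAO concentration. Findings vary among laboratories, so we need our own check, and the routine control hides the loss because it also contains detergent.
3. Compare supernatant A260 against matched blanks. A decrease with LDAO exceeding replicate scatter means the assay is affected.
4. Lower LDAO as far as antigen solubility permits, equally for both lots. CpG alone at 0.6 mg/mL remains dissolved overnight at 2–8 °C in 0.004%.
5. Verify aluminum-free recovery with antigen included, since some loss may remain in its presence.

Why would a clear tube lose CpG? It probably precipitates, as it visibly does at pH 5.8. Nothing above depends on that explanation, because the check measures recovery directly. Compare the lots under conditions where aluminum-free recovery matches the detergent-free reference.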